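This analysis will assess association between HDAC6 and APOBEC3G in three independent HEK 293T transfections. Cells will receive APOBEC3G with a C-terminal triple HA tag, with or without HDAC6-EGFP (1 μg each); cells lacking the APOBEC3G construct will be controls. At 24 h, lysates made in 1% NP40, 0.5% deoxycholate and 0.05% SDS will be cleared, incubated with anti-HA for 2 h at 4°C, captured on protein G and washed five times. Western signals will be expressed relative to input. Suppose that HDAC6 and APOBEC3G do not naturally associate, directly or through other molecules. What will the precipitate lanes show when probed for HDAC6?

I start from what co-immunoprecipitation assumes, which is that the bait is soluble and brings down only its partners. APOBEC3G is a slightly awkward bait because it binds RNA and sits in large ribonucleoprotein complexes, and there is no RNase step here. That would matter if HDAC6 rode on the same complexes, but the supposition excludes natural association through other molecules, including RNA. HDAC6 would have to join them artificially, through overexpression or after lysis, and then survive five washes. I can imagine a trace doing so, but the lysate is cleared, the mixture of NP40, deoxycholate and SDS discourages weak sticking, and HDAC6 is not a typical avid RNA-binding protein. I would not predict a substantial band from that route.

Next I wonder whether the tags could create an interaction. Triple HA is a short peptide with no established affinity for HDAC6 or EGFP. EGFP can dimerize weakly, but APOBEC3G carries no fluorescent protein for it to pair with. A tag would need to create a contact stable enough to withstand the detergents and washing, which seems unlikely.

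Finally, abundant HDAC6-EGFP could stick to the antibody or beads. That would appear equally in cells given HDAC6-EGFP without APOBEC3G, so this is the control lane I would compare against. The antibody chains, at about 50 and 25 kDa, run far below HDAC6 and could not be mistaken for it.

I expect the precipitate lanes to show no HDAC6 band, or only faint background that is similar with and without APOBEC3G after normalization to input. That applies to both endogenous HDAC6 and the larger EGFP fusion. The inputs should show HDAC6, with a strong fusion band where it was transfected, and an HA blot should confirm that APOBEC3G was recovered.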